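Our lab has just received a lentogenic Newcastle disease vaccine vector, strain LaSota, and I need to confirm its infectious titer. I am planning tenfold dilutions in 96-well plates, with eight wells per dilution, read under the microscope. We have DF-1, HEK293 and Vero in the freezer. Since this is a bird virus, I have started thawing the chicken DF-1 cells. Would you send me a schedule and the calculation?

Thaw the Vero instead. Cells can support replication without showing it. DF-1 may look normal for a week despite their chicken origin, and HEK293 may show only scattered rounding. Every infected well you overlook lowers your estimate by about 25%.

Seed 15,000 adherent Vero cells per well in 100 µL of serum-free VP-SFM with glutamine. A day later, replace this with 100 µL of each dilution containing 1 µg/mL TPCK-trypsin, and give mocks the same trypsin. Keep the plates at 37°C and read them on days 4 and 7. Count wells with aggregates of rounded cells or a broken monolayer that the mocks lack.

For your layout, log10(TCID50/mL) = x + S + 0.5. Here x is the log10 reciprocal of the last fully positive dilution, and S totals the positive fractions from there onward, including that dilution.

This advice rests on few constructs, so compare cells and media on triplicate plates. Use the vaccine itself, because a GFP reporter can make unsuitable cells look fine.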